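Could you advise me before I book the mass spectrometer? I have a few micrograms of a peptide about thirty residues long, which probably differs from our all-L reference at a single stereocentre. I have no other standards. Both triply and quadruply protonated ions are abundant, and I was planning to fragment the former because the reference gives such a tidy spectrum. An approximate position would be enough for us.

Spend your sample on 4+. Tidy 3+ spectra can lack all site information, however appealing their reduced proton mobility sounds. Without a central epimer to test, though, the higher charge remains a starting guess.

Run both peptides repeatedly by higher-energy collisional dissociation. Scale each spectrum so its matched fragments sum to one, and subtract reference from sample. Pick the doubly charged y(n) with the greatest significant increase. For length N, your D-residue probably sits around N − n or N − n − 1. Verify that synthetically. Only central positions are known to respond, so a blank result excludes nothing.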